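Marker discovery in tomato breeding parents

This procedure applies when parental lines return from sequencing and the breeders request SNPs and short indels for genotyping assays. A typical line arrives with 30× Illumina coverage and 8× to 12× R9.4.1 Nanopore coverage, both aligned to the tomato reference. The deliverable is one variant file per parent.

Most people first try calling both read sets together, which can double or triple the error despite matched training.

1. Measure both depths, since they determine whether combining helps.
2. At our typical coverage, use Illumina alone, because sparse Nanopore reads add contradictory indels in repeats.
3. Combine below about 15× Illumina, where evidence is scarce, or near 30× Nanopore for SNPs and duplications, where long reads improve mapping.
4. Compare both routes on a depth-matched line with known variants, excluded from training, because results elsewhere are mixed and these cutoffs are human-derived. Keep whichever gives higher F1 for your marker type.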